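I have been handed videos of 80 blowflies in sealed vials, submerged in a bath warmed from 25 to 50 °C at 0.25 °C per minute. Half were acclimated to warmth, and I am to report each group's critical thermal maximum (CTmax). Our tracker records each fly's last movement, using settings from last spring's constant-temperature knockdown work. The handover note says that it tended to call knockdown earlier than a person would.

It is tempting to call these estimates conservative, but I should expect them to run high. Missed twitches explain early static scores. Warming water, however, can produce bubbles and flicker that the static noise threshold never allowed for, and one detection after coma becomes the last movement. Eight minutes late would add 2 °C. That cause is inferred from limited evidence, so I need to establish the direction here.

I will run dead blowflies through the whole ramp and take their maximum activity per 15-second bin as my threshold. I will subtract it from the live bins, set negatives to zero, and plot activity against measured temperature. Any endpoint well after the collapse in activity sends me back to the video.

Most importantly, I will hand-score flies from both groups, calculate automated minus manual CTmax, and test for a method effect and a method-by-acclimation interaction. Last midline crossing and total distance may reveal acclimation effects that last movement misses. Until then, I have only relative values, probably overestimates.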